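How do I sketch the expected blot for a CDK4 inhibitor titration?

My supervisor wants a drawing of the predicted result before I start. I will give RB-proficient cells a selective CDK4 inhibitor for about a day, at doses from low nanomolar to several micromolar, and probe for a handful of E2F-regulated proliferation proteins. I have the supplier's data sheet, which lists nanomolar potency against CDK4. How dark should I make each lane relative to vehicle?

Most people would first draw bands that fade to a plateau, reasoning that any extra targets could only suppress proliferation further. That can make the last lane much too faint. Proteins such as cyclin B1 and FOXM1 reveal where cells have stopped: they are depleted in G1 and abundant in G2/M. A dose that also inhibits CDK1 or CDK2 can shift the arrest toward G2/M and restore some signal in cells that still cannot divide.

Here is how I would answer your supervisor.

1. Look up Ki values for the whole CDK family, preferably measured together, since laboratories differ. CDK4 potency alone cannot tell you the shape.

2. For an ATP-competitive drug, estimate each IC50 as Ki × (1 + [ATP]/Km), using that kinase's Km for ATP. Allow for cellular ATP and serum binding, which increase the dose required. Even so, a margin of several hundredfold can be used up at micromolar concentrations.

3. If CDK1 or CDK2 is plausibly within reach, draw a dark vehicle lane, faint middle lanes and an intermediate top lane for several of the proteins. I would do this for atirmociclib at around 4 µM. If neither is within reach, keep the plateau.

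4. Run replicate twofold dilutions and let each protein show its own minimum, without imposing a one-way curve. Some will simply stay low.

5. Measure DNA content, RB phosphorylation and growth at those doses. G1 arrest with loss of phospho-RB fits the intended action. Returning bands with more G2/M cells and blocked growth suggest other targets, whereas renewed growth suggests escape or lost exposure.

6. Add RB-deficient cells and a more selective compound. A dose that works substantially without RB should not be credited to CDK4 alone, so study mechanism below it.

Label the upturn as a prediction. Its position can vary with cell line and exposure time, and its explanation rests on correlation, with no particular kinase proven responsible.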